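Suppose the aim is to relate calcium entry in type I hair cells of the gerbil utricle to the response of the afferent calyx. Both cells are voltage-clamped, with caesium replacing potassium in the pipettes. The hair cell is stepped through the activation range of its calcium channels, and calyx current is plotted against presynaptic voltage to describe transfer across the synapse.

Verify the hair cell electrode before interpreting the calyx. Before and after each protocol, with leak subtraction and whole-cell cancellation disabled, confirm a seal above 100 MΩ, membrane capacity transients and whichever voltage-gated currents your solutions leave unblocked. In young mouse crista, stepping an unsealed potassium-filled pipette can evoke calyx currents resembling nonquantal transmission, which is reason to check in gerbils too. Caesium is not known to protect you, since one possible cause, a voltage shift outside the calyx, would occur with any cation. Build the transfer curve solely from sweeps whose presynaptic electrode passes.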